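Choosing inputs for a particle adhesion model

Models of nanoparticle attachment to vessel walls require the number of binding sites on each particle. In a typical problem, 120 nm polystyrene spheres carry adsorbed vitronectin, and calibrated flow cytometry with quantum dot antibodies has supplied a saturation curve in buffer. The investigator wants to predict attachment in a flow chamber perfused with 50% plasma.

The site number must be measured in the medium being modelled. A buffer value can be ten to twenty times too large, and every prediction inherits the error. Removing soluble target does not close the gap, which is attributed, without direct proof, to a loose layer of plasma proteins called the soft corona.

Repeat the saturation curve in buffer and in vitronectin-depleted 50% plasma, mixing for one hour at 37 °C and acquiring without washing. Begin near 10¹² spheres/mL and hold concentration and settings steady. Each event then pools many spheres that would individually be lost in noise. After background subtraction, approximate the input as plasma sites = buffer sites × plasma plateau/buffer plateau, provided the calibration is proportional. Fluorescence ratios of about 0.05–0.2 are to be expected.

Two controls determine how to model the reduction. Spheres washed after plasma exposure should label normally in buffer if their vitronectin persists. Spheres labelled and washed beforehand should remain bright in plasma if the optics are unaffected. When both hold and residual soluble vitronectin is negligible, treat the missing sites as present but masked. Receptor binding still requires its own test.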